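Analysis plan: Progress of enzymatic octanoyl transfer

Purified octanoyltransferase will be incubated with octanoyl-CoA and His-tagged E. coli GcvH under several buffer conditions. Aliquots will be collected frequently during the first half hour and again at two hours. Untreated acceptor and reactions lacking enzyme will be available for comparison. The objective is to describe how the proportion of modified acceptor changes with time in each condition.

The primary readout will be 12% SDS-PAGE, with the faster GcvH band assigned as octanoylated product. Excluding this gel because the mass rises by less than 1% would discard a useful separation. Small acidic proteins bind SDS poorly and migrate anomalously, and octanoyl-GcvH runs distinctly below apo-GcvH. A native gel of the same percentage resolves them less well.

Aliquots will go directly into SDS loading buffer, to 1× final, and be held at −20 °C. Loading and run length will first be set using a mixture of apo protein and quenched endpoint material. Band identities will rest on the untreated and enzyme-free controls, and product identity on intact mass.

Conversion will be calculated within each lane as lower / (upper + lower), excluding the enzyme band. Because the shift is established only as a qualitative readout, densitometry will be calibrated against known mixtures. Selected points will be checked by C18 HPLC at 220 nm, using separate aliquots stopped in 0.1% trifluoroacetic acid. Any kinetic constants will come from HPLC.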